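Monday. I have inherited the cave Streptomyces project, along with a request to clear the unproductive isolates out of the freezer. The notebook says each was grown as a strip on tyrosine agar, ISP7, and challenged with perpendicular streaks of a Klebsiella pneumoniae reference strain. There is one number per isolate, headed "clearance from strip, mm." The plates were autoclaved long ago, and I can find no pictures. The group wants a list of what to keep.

I could sort by clearance and discard the zeros, but what would a zero tell me? It says Klebsiella grew beside the strip. On ISP7 it can do that while being wiped out farther along, and nobody recorded the rest. Without pictures, I need new plates before anything leaves the freezer.

I will regrow those isolates and swab on Klebsiella at 0.5 McFarland, in long streaks 2 cm apart with marked ends. A loop could run out of cells and fool me. I also need replicate plates of equally old ISP7 without producer, showing even growth throughout.

Then I will read every streak to its tip against those controls, logging where bare or unusually thin stretches begin and finish. Finish minus beginning gives each length, and bare and thin get separate totals.

Anything inhibited only at a distance stays, with a note on whether the near growth is confluent. I will retest it with fresh cells, swabbing the other way to see whether the zone stays put. Only full-length matches get labeled inactive under these conditions.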